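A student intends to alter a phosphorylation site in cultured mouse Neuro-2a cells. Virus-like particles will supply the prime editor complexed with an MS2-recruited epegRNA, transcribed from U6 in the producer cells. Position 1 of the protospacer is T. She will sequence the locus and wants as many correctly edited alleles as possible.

1. Which spacer should be her default?

She should use the native 20 nucleotides, checking that cloning adds no G.

2. Why not prepend G as usual?

With these particles, a mismatched extra G cuts editing roughly three- to fivefold at some targets, though very few sites define that range.

3. How should she make the final choice?

Because targets differ, she should compare native, extended and T-to-G-replaced spacers in identically prepared particles at matched, nonsaturating volumes. She should keep the better 20-nucleotide version unless the extension wins beyond replicate scatter.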